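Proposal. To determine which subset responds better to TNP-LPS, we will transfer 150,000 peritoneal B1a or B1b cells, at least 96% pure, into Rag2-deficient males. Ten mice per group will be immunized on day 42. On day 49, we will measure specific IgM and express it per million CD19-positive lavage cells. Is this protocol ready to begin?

Review. The protocol verifies identity only before a long period of expansion. Populations can change phenotype or be overtaken by minor members, and a denominator that adds all cell types together will register neither.

Your B1a recipients may finish with both subsets while your B1b recipients remain largely unchanged. The cause is uncertain, but you could overcredit B1a cells and miss a true difference. Experience varies between laboratories, so please add a check before starting.

Enumerate B1a and B1b cells in every lavage. Define B1 cells independently of CD5, then set the CD5 boundary using a staining control and intact wild-type cells. Show absolute counts by group first. Next, relate each mouse's specific IgM to each count, using Spearman correlations and inspecting within-group trends. If the B1a group has become mixed, do not report equal titers as equal responsiveness.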